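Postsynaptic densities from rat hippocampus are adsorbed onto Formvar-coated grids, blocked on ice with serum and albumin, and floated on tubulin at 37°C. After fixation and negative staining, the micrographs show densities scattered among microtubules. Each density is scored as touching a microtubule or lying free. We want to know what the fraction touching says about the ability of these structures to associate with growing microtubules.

A contact can arise because a density holds a microtubule or because the film holds one beside it. If these routes act independently, with probabilities a and c, the observed fraction is f = a + (1 − a)c. Anything that makes the film stickier raises c, and therefore f, even when a is zero.

Film blocked only on ice can still retain many microtubules at 37°C, possibly because warming uncovers new sites. Plain warm buffer would leave such sites empty. It follows that blocking protein should be present at the assay temperature before tubulin arrives.

1. Adsorb the densities on ice for 10–15 minutes.
2. Still on ice, apply 10% normal goat serum for 10 minutes, then 5% bovine serum albumin for 3 minutes, both in 20 mM Tris-buffered saline, pH 7.5. Include protease inhibitor cocktail at 1:100 in the serum.
3. Rinse in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.
4. **Block again in the serum with inhibitors for 15 minutes at 37°C**, then rinse briefly.
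5. Float on cold tubulin rich in microtubule-associated proteins (2 mg/mL, with 1 mM GTP and 5% glycerol), and incubate in a humid chamber at 37°C for about 5 minutes.
6. Fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

The evidence for step 4 is mostly qualitative, so count microtubules in random fields on sample-free grids given no block, the cold block, or both blocks. The first confirms polymerization. The last should be almost empty, and if it is not, lengthen the warm block and retest.

Because c never reaches zero, estimate it with similarly sized, identically blocked latex beads. Image tubulin alone to set a size cutoff against lookalike particles, starting near 200 nm, and densities with GTP alone to check for damage. An f above the bead value supports association, although it cannot separate capture from nucleation.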